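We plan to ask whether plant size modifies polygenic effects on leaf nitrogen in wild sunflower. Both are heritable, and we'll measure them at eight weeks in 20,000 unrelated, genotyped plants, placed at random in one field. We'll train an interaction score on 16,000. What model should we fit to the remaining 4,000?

Patchy soil is the usual worry, but random placement keeps it from tracking genotype systematically. I'd look harder at having two traits that can each shape the other, because the response can then slip into both sides of an equation and manufacture a fit.

If nitrogen status alters genetic effects on growth, measured size contains genotype times nitrogen. Multiplying it by your score would give an upward-biased coefficient, whatever standard errors you used, and size would wrongly appear to be the modifier.

Build an additive polygenic score for size in the training plants, and multiply the interaction score by that. Keep measured size, the interaction score, the additive nitrogen score and covariates as main effects. Repeat from the scans onward with the roles reversed, and correct for both tests. I can't promise adequate power in your sunflowers, so confirm that the size score predicts size, and simulate null and one-way interactions on your genotypes. Wrong-direction positives should stay near the nominal rate.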